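This method is for detecting weak auxin biosynthesis defects in Arabidopsis seedling roots. Routine growth conditions can make such a defect look smaller than it is. On horizontal plates, the mild mutant wei8-1 (taa1) has roughly normal root length after darkness or light alone, and shorter roots than wild type when moved from darkness to light. On vertical plates, the same shift leaves it with strongly impaired gravitropism and degenerating root meristems, while wild type stays healthy.

Both defects result at least partly from a shortage of auxin. Why the growth conditions amplify them is unknown. The vertical recipe also uses firmer agar than the horizontal one (10 versus 6 g/L), so keep both the agar concentration and the orientation as given.

Prepare plates with 4.33 g/L Murashige and Skoog salts, 10 g/L sucrose and 10 g/L agar, at pH 6.0. Stratify seeds for three days at 4 °C, and sow 20–30 per row on the surface, with wild type and wei8 beside the test lines. Induce germination with two hours of light at room temperature. Stand the plates vertically in darkness for three days at 22 °C, then keep them vertical in continuous light for four more.

One way to score gravitropism is the vertical growth index, the downward distance from root base to tip divided by root length. Straight downward growth scores one. Meristems can be examined by imaging propidium iodide-stained tips and counting the fraction that have degenerated.

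Trust a negative result only if wei8 clearly differs from wild type, and verify the seed stock if it does not. Even then, a normal root does not exclude a deficit milder than that of wei8. Auxin transport and signaling mutants can look similar, so follow up candidates with auxin measurements or a rescue test.

The enhancement is established for seven-day-old wei8-1 seedlings on sucrose medium. For other weak Arabidopsis mutants, use the protocol anyway, as it costs little. Before committing to a large screen in another species, on sucrose-free medium or under day/night cycles, check that a known auxin-deficient line separates from wild type there.

Simpler conditions are enough for some readouts. Horizontal plates with the dark-to-light shift reveal the shorter roots of wei8, and vertical plates reveal its gravity defect after just three days of darkness or five of light. When looking for a weak defect in an uncharacterized line, default to vertical plates with three dark days and four light days, and include both controls.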